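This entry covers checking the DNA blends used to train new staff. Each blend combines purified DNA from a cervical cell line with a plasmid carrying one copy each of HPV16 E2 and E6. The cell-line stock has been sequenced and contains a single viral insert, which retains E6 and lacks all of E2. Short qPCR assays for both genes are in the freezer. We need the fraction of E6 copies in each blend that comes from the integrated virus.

Use the ordinary short E2/E6 ratio for these blends.

1. Compare the assay positions with the insert map. Short targets mislead when unknown breaks can fall outside them, which is why patient specimens need 1–2 kb amplicons tiled from E1 through L1 and scored by the most depleted tile. Here the only integrant lacks the whole E2 gene, so further tiles would reveal nothing more.
2. Run E2 and E6 in triplicate, each with a standard curve and a no-template control. Separate curves keep efficiency differences from distorting the ratio.
3. Include each ingredient alone. The plasmid should give a ratio near 1 and the cell-line DNA a ratio near 0. Departures suggest calibration error or contamination.
4. Calculate the integrated fraction as 1 − (E2 copies ÷ E6 copies). This works because both ingredients supply E6, while only the plasmid supplies E2. A ratio of 0.7, for example, means that 30% comes from the insert.
5. Record the fraction with its replicate spread, because very small fractions cannot be distinguished from measurement noise.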